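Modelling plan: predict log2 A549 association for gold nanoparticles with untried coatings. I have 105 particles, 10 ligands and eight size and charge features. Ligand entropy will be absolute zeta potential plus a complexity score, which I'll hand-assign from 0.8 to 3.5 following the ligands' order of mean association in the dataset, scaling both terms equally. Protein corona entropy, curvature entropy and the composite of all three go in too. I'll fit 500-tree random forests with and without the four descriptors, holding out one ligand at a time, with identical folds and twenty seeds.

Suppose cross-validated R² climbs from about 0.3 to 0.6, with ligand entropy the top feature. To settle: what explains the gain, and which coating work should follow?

The gain is most likely target leakage through the complexity score, and no coating work should be chosen on the strength of it. The rise from 0.3 to 0.6 does not show that entropy governs association or that the model can predict untried coatings.

The score follows each ligand's mean association in the full dataset, so it is a ranked copy of the outcome. When a ligand is held out, its particles still carry a number saying where their measured association sits among the other nine. The forest learns that higher scores mean higher association and places the held-out ligand near its neighbours in rank. This supplies exactly the information that holding out a ligand was meant to withhold.

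The leak is large enough to matter. Coating is a major determinant of cell association, and the score is scaled to contribute as much as zeta potential does to ligand entropy. Charge is already represented in the baseline, so the ranking is the main new information, and its top importance is what leakage would produce. The composite inherits the same problem. Identical folds and twenty seeds only show that the gain is repeatable, since every run contains the leak. A new coating could not even be scored until its association had been measured.

Refit after removing the complexity score from both ligand entropy and the composite. Keep the corona and curvature terms only if they can be calculated without association data. To represent ligand chemistry, use properties fixed by structure, such as molecular weight, logP, charge and hydrogen-bond counts, and make any feature selection within the training folds. Report errors for each held-out ligand, since there are effectively only ten tests of a new coating.

Until then, about 0.3 is the working estimate of performance. If a clean model improves on it, record predictions for several new coatings, then make and measure them.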